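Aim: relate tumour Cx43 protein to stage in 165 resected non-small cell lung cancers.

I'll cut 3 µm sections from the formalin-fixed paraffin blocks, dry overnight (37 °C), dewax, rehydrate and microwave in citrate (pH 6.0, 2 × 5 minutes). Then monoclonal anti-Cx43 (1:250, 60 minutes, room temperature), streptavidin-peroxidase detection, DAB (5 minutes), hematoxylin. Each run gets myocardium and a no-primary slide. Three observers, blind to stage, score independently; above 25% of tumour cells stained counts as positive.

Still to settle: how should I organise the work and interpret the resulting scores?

Formalin cross-links proteins in place and masks some epitopes, and heating in citrate restores much of the antibody's access. Could processing change which tumours count as positive? It would have to erase or create staining across enough cells to cross the 25% threshold, and to generate a stage trend it would have to vary with stage. These are all resections receiving the same retrieval, and the score depends on the proportion stained, which is less sensitive to modest signal loss than intensity is. Myocardium reveals failed retrieval, and the no-primary slide reveals detection background. A few borderline cases may shift, but the classification should hold.

I'll mix stages within each run and accept runs with crisp intercalated-disc staining and a clean negative. Observers will score viable tumour cells, noting membranous or cytoplasmic location. I'll report kappa, use the majority call and test positivity across stages with a chi-squared test for trend.

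Positive scores can be read as substantial tumour Cx43 protein, and a falling positive fraction would mean that expression is less common at advanced stages.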